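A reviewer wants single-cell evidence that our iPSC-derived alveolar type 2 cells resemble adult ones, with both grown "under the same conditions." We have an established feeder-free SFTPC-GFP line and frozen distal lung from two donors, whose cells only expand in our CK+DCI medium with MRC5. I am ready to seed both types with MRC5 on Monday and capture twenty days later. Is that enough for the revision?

A quick run of that design would probably make your line look less like adult cells than it is. Seven days with MRC5 is enough for derived cells to lose SFTPC and for some to become KRT17-positive transitional cells. Twenty days would also carry them far beyond comparable confluence.

Offer the reviewer the same medium, confluence and capture day instead. On Monday, start only the primary cells, at 5,000 with 50,000 MRC5 per insert. Two weeks later, plate your line without fibroblasts, both in droplets at 400 cells/µL and in inserts at 10,000 each. Give CK+DCI every second day and capture at about day 21, together with uncultured cells from both donors. Sort for viability, plus EPCAM in cocultures, and leave GFP ungated. Report Pearson correlations over about 3,000 variable genes and maturation scores by cell cycle phase.

In your response, concede that feeders and duration differ. The evidence for this choice is narrow, covering one line, feeder and medium, so add a separate one-week coculture to show how your own cells respond.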